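Small, diffuse groups of bacteria can appear in a squid where large aggregates ought to form, simply because the strain carries a fluorescent sensor for a signalling molecule. Heavy production of the reporter may be responsible. The sensor works in culture, which gives little warning of the trouble.

Similarly, a zebrafish embryo held still with tricaine during mild warming fails to switch on a reporter for the heat shock gene hspb11, probably because the response needs muscle activity. In each case, the arrangements for watching suppress the behaviour to be watched.

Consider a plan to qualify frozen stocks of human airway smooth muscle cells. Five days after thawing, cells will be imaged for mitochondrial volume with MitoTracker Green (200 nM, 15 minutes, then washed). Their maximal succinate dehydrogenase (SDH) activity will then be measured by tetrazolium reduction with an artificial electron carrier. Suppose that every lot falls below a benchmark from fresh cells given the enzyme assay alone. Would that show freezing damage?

Every test sample undergoes a viewing step that reaches the structure being judged. Any effect of such a step is folded into the result, and agreement among samples cannot expose it. Here the dye stands where the sensor and anaesthetic stood, and enzyme capacity is the behaviour at risk. The shortfall would not establish damage, and sound stocks might be discarded.

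Even this brief MitoTracker Green loading lowers SDH activity in these cells, notwithstanding the washes and carrier. No correction factor is established, so judge the lots on unlabelled sister cultures. Where volume and activity must come from one cell, transduce for 24 hours with matrix-targeted GFP, which does not detectably alter the rate. Set any volume benchmark with GFP as well, since it gives higher densities than MitoTracker.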